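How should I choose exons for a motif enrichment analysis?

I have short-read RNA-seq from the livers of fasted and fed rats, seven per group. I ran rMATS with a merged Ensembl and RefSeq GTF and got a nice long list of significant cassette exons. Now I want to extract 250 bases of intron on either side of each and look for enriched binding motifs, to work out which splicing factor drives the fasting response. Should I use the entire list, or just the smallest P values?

Use the exons for which you can show that both inclusion and skipping occur in your livers. Neither of your options guarantees that.

Your merged GTF describes many tissues, and rMATS constructs its event templates from it. Isoforms that liver does not express can make the significant list much longer without a single new read. The gain includes true events, but also comparisons in which one path does not exist. These probably score well by sharing reads with transcripts that do change, and some survive very strict P cutoffs. In a motif search, they would contribute introns around exons that are not being regulated as described, which could dilute a signal or suggest the wrong factor.

Before extracting any sequence, do this:

1. Rerun your current alignments with a GTF limited to isoforms supported in fasted or fed liver. Keep borderline isoforms, since hard pruning sacrifices true events.
2. Pair up the results by genomic coordinates, permitting swapped path labels, and tag hits exclusive to the merged GTF. Many may be worth keeping.
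3. Most importantly, establish each path on its own. Look for a transcript containing the entire path in long reads or independent liver evidence. Without that, combine all fourteen rats and require split reads for upstream exon to cassette, cassette to downstream exon, and upstream to downstream. Take these from per-junction counts, because the inclusion total can mask a missing junction. Combining groups preserves complete on/off switches.
4. Calculate unsupported calls divided by all significant calls under each GTF, at a range of minimum read counts, and report it.
5. Check the exons central to your argument by RT-PCR.

Then search for motifs around the supported exons, including tagged ones that passed. Nobody can give you a dependable false fraction in advance, and this screen has not been formally validated, so see whether your leading motif persists as you vary the read minimum.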